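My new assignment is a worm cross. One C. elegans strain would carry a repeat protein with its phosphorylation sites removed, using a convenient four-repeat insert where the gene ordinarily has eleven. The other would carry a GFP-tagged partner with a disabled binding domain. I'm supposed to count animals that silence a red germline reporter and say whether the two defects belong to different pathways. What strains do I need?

Counting the changes, I get the sites, the binding domain and seven lost repeats. That's a triple mutant. In fission yeast Spt5, losing repeats turns apparent epistasis into strong synergy while the short control looks fine. Worms may not behave that way, but a healthy four-repeat control wouldn't tell me.

I need eleven substituted repeats at the endogenous locus, with wild type, both singles and the double scored together. GFP could mimic the binding defect, so I also need the tagged wild-type partner with each array allele. I'll order the full-length repair template and call the pathway from those animals.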